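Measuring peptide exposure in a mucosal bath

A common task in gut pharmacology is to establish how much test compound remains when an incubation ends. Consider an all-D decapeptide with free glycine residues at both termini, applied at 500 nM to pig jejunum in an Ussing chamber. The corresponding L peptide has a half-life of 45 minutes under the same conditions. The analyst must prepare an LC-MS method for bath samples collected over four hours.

Although D-substitution suggests near-complete survival, it cannot alter glycine, which lacks a stereocenter. Exposed glycines remain open to mucosal peptidases, and adjacent D-residues offer unreliable protection.

Begin by assigning the analog twice the L half-life, here 90 minutes. The surviving fraction, 2^(−t/half-life), is then about 16% at 240 minutes, or 80 nM. Halving and doubling the estimated half-life gives a planning range of roughly 2% to 40%. Calibration should therefore extend from 5 nM to above 500 nM, with sensitivity verified after quench dilution.

Acquire signals for products shortened at the N-terminus, the C-terminus and both. Inverting the other residues can change which end is lost faster, so a method built around the L peptide's chief product may miss the analog's.

The twofold factor rests on limited evidence, and laboratories disagree. Test it by sampling repeatedly during the first 180 minutes and plotting ln(concentration) against time. If the plot is straight, the half-life is −0.693/slope. The factor does not apply to capped or cyclic peptides, or to those ending in D-residues on both sides.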